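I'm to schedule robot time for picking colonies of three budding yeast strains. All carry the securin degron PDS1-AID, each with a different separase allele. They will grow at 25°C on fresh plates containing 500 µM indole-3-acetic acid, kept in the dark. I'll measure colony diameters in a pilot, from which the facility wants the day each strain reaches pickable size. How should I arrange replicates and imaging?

Auxin breaking down under light is the obvious worry, but these plates stay dark.

More interesting is that I'm comparing growth with a protein nominally switched off, and such switches often leave a working residue. Leftover securin probably activates separase without adequately restraining it, so a weaker allele can grow better. Anyone taking the degron for a null could rank the activities backwards, which is why such rankings need calibrating with extra wild-type ESP1.

But that mistake requires an inference from growth to activity, and I'm making none. Residual securin may well decide which strain is fastest. It will do so equally in the pilot and the real run, and a colony is pickable whatever made it grow.

I'll plate three independent cultures per strain at the intended density, photograph them daily, and book each strain for the day its colonies reach the robot's threshold.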